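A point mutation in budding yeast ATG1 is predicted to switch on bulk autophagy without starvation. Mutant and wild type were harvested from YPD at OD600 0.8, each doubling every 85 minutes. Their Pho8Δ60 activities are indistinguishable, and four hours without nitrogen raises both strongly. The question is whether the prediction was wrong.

The 85-minute doubling time limits how much signal these cells can hold. Let A be activated enzyme per unit protein and J its rate of delivery. With doubling time T, growth dilutes the pool, so

dA/dt = J − (ln 2/T)A.

At steady state, A = JT/ln 2, or roughly two hours of delivery. A mutant working at a fifth of the starvation rate thus shows only about a tenth of the four-hour starvation increase. The assay reads A plus background, so equal values of T do not cancel in the ratio between strains. Starvation largely removes the loss term, which is why that control looks convincing regardless.

To shrink the loss term in fed cells, add hydroxyurea to 200 mM to triplicate cultures of both strains at OD600 0.3. Assay immediately and after four and eight hours. Constitutive autophagy appears as rising mutant activity against a steady wild type. Blot phospho-Sch9 to verify that TORC1 stays active.

Dilution is inferred rather than directly measured, and arrested cells still gain mass, so follow OD and avoid equating the slope with J.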